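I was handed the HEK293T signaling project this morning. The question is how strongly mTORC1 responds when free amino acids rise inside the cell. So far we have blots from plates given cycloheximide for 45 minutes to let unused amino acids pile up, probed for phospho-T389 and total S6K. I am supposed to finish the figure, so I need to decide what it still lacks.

I can't credit that signal to amino acids alone. Cycloheximide also stops replacement of NPRL2, a subunit of the mTORC1 inhibitor GATOR1. Its half-life is around 15 minutes when tagged and overexpressed, though our native protein might last longer.

I'll withdraw amino acids for 50 minutes, restore them for 10 without the drug, and compare phospho-T389/total S6K with mock-treated starved plates. If we keep any cycloheximide experiments, I must track NPRL2 and show that amino acids and phosphorylation rise before it drops. Otherwise, my legend can only say "response to translation inhibition."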